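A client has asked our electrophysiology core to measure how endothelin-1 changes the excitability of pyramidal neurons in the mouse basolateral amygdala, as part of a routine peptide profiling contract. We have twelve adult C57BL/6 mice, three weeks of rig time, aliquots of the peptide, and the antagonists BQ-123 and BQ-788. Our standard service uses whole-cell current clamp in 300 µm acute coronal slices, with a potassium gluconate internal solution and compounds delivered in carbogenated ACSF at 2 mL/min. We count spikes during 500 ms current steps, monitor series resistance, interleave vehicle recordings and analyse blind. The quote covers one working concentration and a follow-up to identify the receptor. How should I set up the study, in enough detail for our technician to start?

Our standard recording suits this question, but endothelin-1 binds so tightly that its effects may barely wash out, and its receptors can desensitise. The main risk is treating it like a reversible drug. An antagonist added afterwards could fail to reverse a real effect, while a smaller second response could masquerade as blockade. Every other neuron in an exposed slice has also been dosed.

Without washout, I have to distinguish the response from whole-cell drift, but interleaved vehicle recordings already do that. Is there an artefact that only the peptide would produce? Endothelin-1 constricts vessels, which could move the tissue, damage the recording and look like reduced firing. Vehicle would not do this, and an antagonist could prevent it, so both controls would appear to confirm inhibition. Rejecting unstable cells would be little help if the dose disturbed most of them. With such a potent peptide, I should work upward from very low concentrations and watch the vessels directly.

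The technician will image a large vessel near the recording site, starting at 25 pM and doubling in fresh slices within the subnanomolar range. Our working dose will be the highest that leaves diameter, tissue position and series resistance steady for thirty minutes, even if its effect is modest.

After two pilot mice, five will compare that dose with vehicle, blind and one cell per slice, using 500 ms steps from 0 to 500 pA. The last five will test pre-applied BQ-123 and BQ-788, alone and with peptide.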